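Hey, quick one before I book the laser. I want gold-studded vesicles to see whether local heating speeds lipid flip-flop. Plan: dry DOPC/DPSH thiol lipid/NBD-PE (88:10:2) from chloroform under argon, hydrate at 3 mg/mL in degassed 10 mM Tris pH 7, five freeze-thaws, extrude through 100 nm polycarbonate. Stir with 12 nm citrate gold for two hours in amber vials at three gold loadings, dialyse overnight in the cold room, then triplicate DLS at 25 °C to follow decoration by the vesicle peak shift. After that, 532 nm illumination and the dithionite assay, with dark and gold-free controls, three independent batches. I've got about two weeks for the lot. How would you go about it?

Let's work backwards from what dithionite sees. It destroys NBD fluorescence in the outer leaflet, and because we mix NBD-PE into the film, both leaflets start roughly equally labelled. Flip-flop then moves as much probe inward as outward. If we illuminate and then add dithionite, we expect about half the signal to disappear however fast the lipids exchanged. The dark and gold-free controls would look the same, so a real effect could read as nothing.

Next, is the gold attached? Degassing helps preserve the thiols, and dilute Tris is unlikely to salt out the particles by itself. But the particles stay dispersed because their negative citrate coats repel each other, so what charge do they meet at our membrane? DOPC has no net charge, whereas DPSH and NBD-PE each carry an unbalanced phosphate. The vesicles are therefore negative too, and 10 mM Tris screens them poorly. Thiols cannot bond to gold that never touches them, so we risk ending up with bare vesicles and free particles. Dialysis would retain both, and a fitted DLS peak can shift in such a mixture without any binding. We need the membrane to attract the gold.

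We should make two changes. First, include cationic DOTAP in every batch, at about 63:25:10:2 DOPC/DOTAP/DPSH/NBD-PE, so that the vesicles are positive before they meet the colloid. Second, make the label asymmetric by reducing the outer NBD and removing the dithionite on a desalting column before adding gold, so that flipping exposes fresh probe. We can book the laser once the planned DLS shows a Z-average above that of bare vesicles, low polydispersity and no separate gold or aggregate peak.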